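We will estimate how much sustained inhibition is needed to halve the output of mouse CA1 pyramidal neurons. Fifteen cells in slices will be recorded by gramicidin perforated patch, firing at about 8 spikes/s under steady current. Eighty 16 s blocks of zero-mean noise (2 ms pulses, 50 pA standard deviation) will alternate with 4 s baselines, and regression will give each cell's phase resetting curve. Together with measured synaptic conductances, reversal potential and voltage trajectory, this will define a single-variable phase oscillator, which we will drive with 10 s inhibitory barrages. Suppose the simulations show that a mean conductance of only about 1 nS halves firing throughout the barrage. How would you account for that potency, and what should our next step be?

With a driving force of roughly 15–20 mV, 1 nS supplies only 15–20 pA. The model predicts a large effect because its delays meet no compensation across intervals. CA1 pyramidal neurons, however, adapt strongly, partly through a slow afterhyperpolarisation lasting seconds. When inhibition slows firing, that outward current subsides and firing partly recovers, well within a 10 s barrage. Zero-mean noise barely changes the mean rate, so the resetting curve largely misses this feedback.

The sustained potency is therefore probably overstated by the model, although it may describe the onset. Next, apply 10 s barrages by dynamic clamp across several conductances and compare early with late firing. Expect lasting halving to require more than 1 nS.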